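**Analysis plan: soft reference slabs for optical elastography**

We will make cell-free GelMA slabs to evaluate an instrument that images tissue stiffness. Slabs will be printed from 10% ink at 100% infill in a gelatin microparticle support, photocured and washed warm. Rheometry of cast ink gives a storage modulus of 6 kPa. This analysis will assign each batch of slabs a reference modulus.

A slab's modulus arises from both its ink and the structure formed during printing. Support particles probably lodge within the GelMA and leave pores on warming, whatever the infill. Stiffness can fall by over an order of magnitude, far beyond the roughly threefold loss expected from minor dilution and porosity. Using the cast value could therefore make a sound instrument appear faulty.

To choose a measuring range, we will divide 6 kPa by 15–20, anticipating roughly 0.3–0.4 kPa or less. This factor is poorly established across formulations and will never serve as a reference value.

Reference values will come from washed slabs in three independent print runs, with pressures logged. Printed and cast 8 mm punches will be tested identically on sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. We will report each run's G′, its cast-to-print ratio and the variation between runs. Instrument comparisons will account for differences in test frequency.

Wet mass divided by freeze-dried mass will provide supporting evidence only, with an approximate doubling considered consistent with severe softening.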